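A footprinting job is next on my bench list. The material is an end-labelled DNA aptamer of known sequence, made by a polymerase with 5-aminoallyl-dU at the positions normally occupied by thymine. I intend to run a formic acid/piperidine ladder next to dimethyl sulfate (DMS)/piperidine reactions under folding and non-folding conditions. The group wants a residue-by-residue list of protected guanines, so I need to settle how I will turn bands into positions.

Normally I would count up the ladder as A and G, skip the thymines, and call anything that also appears with DMS a guanine. That fails for this material. Enzymatically made aptamer DNA is cleaved at 5-aminoallyl-dU in both reactions, so the modified residues pass my test for guanine. Each one counted as a purine puts all later numbers out of register, and checking one lane against the other won't reveal it.

The sequence has to guide the reading instead. I will highlight every substituted position first and make my ladder from the modified strand. Ladder bands can then be A, G or aminoallyl-dU, while DMS bands can be G or aminoallyl-dU. How strong the extra bands will be is uncertain, as is whether each site will show one, so I will allow for them without making the count come out even.

The modified positions get their own column in my table. Only residues that the sequence identifies as guanine will be scored for protection.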